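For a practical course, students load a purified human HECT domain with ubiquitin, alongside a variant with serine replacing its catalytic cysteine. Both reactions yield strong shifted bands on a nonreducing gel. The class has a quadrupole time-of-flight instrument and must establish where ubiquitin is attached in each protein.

Identification requires only some modified peptide to survive.

**Must boiling and in-gel trypsin digestion erase these sites?** No. Abundant thioesters and oxyesters can remain identifiable. Omit thiols and iodoacetamide, and search +114.0429 Da on cysteine, serine and threonine, which lysine-only searches miss.

**How would you verify survival?** Evidence is limited, so process a ubiquitin-charged E2 and its active-site serine mutant identically, including controls without ATP.

**What if a faint band yields nothing?** Heat and prolonged mild alkalinity may still have removed ubiquitin. Denature in SDS at room temperature, and consider three hours with Arg-C Ultra and Lys-C at pH 5, testing your standards first.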